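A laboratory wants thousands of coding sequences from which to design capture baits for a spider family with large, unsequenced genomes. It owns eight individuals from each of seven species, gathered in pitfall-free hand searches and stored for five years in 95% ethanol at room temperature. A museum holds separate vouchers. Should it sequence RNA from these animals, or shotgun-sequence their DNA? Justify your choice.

Model answer: Grinding up specimens would normally raise concern about losing the taxonomic record, but the museum's vouchers secure it.

The real issue is whether preservation disqualifies the more direct method. Often it doesn't, since killing an organism need not abolish the particular property being measured. Coral algae fixed alive in formalin reportedly still keep out a viability dye, although the reason is unknown.

Here the property is readable sequence in overlapping RNA fragments, which probably lasts because ethanol dehydrates the tissue. A laboratory that presumed it lost would spend most of its reads on noncoding DNA and design baits from fewer, more fragmented genes.

It should try RNA first. Spiders preserved like this can yield roughly 90% of BUSCO genes and thousands of shared single-copy orthologs. A few should be blotted, ground whole over liquid nitrogen, and extracted with 900 µl of TRIzol and glycogen carrier. The best extracts should be sequenced as amplified cDNA, with prey and microbial transcripts removed before bait design.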